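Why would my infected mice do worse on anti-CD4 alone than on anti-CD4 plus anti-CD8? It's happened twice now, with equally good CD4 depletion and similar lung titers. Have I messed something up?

Probably not. Losing one subset can be worse than losing both, though this varies between models and the mechanism needs checking in yours. Worse disease at similar titers, twice, suggests that CD8 T cells are damaging the lungs when CD4 cells are absent.

1. Most likely, anti-CD4 removes Tregs that restrain CD8 cells, and adding anti-CD8 removes the cells doing the harm. Compare lung histology, lavage protein and CD8 numbers, IFN-gamma and TNF just before the groups diverge.

2. Less likely, one titer time point missed a difference in viral or bacterial load, so add an earlier and a later harvest. Doubly depleted mice may look better yet clear the infection more slowly.

Next time, run isotype, each antibody alone and both, matching total antibody and mixing treatments within cages. Include an anti-CD4 group that starts anti-CD8 just before illness begins, since rescue would support CD8-driven damage. If CD8 involvement holds up, adding back Tregs would test the mechanism, but the residual anti-CD4 must clear first.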